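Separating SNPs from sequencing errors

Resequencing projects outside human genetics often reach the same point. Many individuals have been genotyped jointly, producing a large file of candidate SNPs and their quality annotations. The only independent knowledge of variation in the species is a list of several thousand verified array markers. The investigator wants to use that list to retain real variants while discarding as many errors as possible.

A callset produced by feeding the entire list into variant quality score recalibration (VQSR) is likely to overstate the number of SNPs. Verification establishes that a marker is polymorphic, but your reads at that position may still be mismapped or strand-biased. VQSR takes those defects as examples of good data. Moreover, a 99.9% tranche must retain all but one truth site in a thousand, so even a small minority of poor markers drags down the threshold for the whole genome. Extra clean training sites cannot lift that obligation. The poor markers must leave the truth set.

Begin by extracting the annotated marker records from the raw joint calls. Reject each record with QD < 2, FS > 60, MQ < 40 or SOR > 3. Plot the annotations to confirm that these limits suit your data, and count the markers left.

Next, declare the retained markers as both training and truth in VariantRecalibrator. Convert your confidence to a prior with Q = −10 log10(1 − p), so that 95% becomes about 13. The input callset stays raw. Use DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff as starting annotations, and apply the model at 99.9% sensitivity.

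Support for this practice is narrow and indirect, so test it against plain hard filtering and VQSR with the full list. Exclude SNPs accepted by all three, since they hide the differences. For a benchmark, take hard-filtered SNPs from high-coverage samples, requiring no missing calls, a minor allele count of at least two and, in inbred material, heterozygosity no higher than 20%. Each method's remaining SNPs should recover the benchmark's principal component clusters and approach its linkage disequilibrium decay. Smeared clusters or faster decay suggest noise and justify trying a stricter tranche. Remember that the benchmark carries the biases of hard filtering.

Where trusted markers are lacking or divergence is extreme, hard filtering alone is a sensible choice.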